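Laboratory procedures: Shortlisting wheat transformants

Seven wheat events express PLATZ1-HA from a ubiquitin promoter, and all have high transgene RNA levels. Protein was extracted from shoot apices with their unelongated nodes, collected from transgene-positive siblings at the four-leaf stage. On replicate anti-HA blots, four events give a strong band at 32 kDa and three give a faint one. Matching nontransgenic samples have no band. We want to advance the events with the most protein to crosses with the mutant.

Protein stability can vary between organs, so a constitutively transcribed factor may vanish from leaves while accumulating where its native gene is active. These extracts already come from that site and show specific bands, so resampling and MG132 treatment are unnecessary.

1. Divide each unsaturated band signal by its lane's total protein, since uneven loading can distort the order.
2. Advance the highest events, because matching tissue and stage make this a fair comparison.
3. Make the planned crosses, as rescue of the mutant will test activity, which abundance cannot establish.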